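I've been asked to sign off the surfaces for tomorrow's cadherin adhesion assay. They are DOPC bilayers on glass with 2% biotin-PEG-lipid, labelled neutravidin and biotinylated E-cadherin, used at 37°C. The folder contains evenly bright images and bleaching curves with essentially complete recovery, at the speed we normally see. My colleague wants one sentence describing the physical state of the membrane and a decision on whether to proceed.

Could the protein have changed the phase? That worry applies a few degrees above a bilayer's melting range, where neutravidin binding can apparently produce gel domains too small to see, while bleached spots still refill. But these membranes are DOPC, which melts near −17°C. We are more than fifty degrees above that, so induced gel is not a realistic concern and extra imaging is unnecessary. The ordinary reading holds. I'll write, "E-cadherin was laterally mobile on a fluid DOPC bilayer at 37°C," and tell my colleague to go ahead.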